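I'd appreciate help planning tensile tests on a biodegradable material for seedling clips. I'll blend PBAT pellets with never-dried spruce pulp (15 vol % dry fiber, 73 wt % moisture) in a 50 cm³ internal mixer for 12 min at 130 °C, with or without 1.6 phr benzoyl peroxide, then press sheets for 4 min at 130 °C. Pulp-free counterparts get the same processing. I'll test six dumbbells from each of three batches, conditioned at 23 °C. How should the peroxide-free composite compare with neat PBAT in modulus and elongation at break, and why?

The ingredient most likely to do a second job is water, since a roughly 50 g batch brings in over 20 g of it. Hydrolysis would have to shorten the PBAT chains substantially to rival the effect of the fibers. At only 130 °C for 16 minutes, with steam escaping, little scission is expected, and modulus is insensitive to small losses in chain length.

Evaporation also cools the charge, and leftover moisture could leave voids during pressing. Twelve minutes of heating and shear should remove most of it, as shown by steady torque and recovery of the melt temperature. Meanwhile, water keeps the fibers flexible and limits their bonding into clumps. Moisture regained during conditioning softens them slightly, but they remain far stiffer than PBAT. Peroxide is absent from both materials being compared.

The peroxide-free composite should therefore be stiffer and much less extensible. As rough estimates, modulus should rise two- to threefold, while elongation at break should fall from several hundred percent to tens of percent. Stiff cellulose fibers take load from the soft matrix and restrict its drawing, while fiber ends, bundles and debonded interfaces open voids that start fracture early.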